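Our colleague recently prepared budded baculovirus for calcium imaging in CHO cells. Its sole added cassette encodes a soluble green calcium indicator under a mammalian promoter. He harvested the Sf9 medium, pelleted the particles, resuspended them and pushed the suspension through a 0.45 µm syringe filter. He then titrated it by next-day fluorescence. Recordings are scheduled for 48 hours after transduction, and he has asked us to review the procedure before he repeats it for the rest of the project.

Baculovirus keeps nearly all its ability to deliver genes when a concentrated stock is filtered. What can be badly impaired is delivery of free protein acquired in the insect cell and held between envelope and nucleocapsid, perhaps because the envelope is damaged. Anyone relying on that protein should filter only before concentrating, and should measure its arrival in cells separately from titre.

His indicator is soluble and fluorescent, so the resemblance is close. However, its gene sits behind a mammalian promoter, and the CHO cells will synthesise it during the two days before recording. He needs only the DNA to arrive. His final filtration is appropriate, and his titre measures the right thing.

We recommend that he continue, writing the routine down as follows.

1. Remove cells and debris at 4,000 × g for 10 minutes.
2. Collect the virus at 80,000 × g for 90 minutes.
3. Resuspend gently in ice-cold sterile PBS, pH 7.4, allowing 1 mL for roughly 35 mL of harvest.
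4. Filter the suspension at 0.45 µm and divide it among sterile tubes.
5. Incubate a sample in culture medium, since some contaminants can pass a filter, and prepare a fresh batch if there is growth.
6. Spin a dilution series onto counted HEK293T cells at 600 × g for 30 minutes. Score fluorescence by flow cytometry after 24 hours, against untransduced cells.
7. Find the stock volume in mL that gives 10% positive cells. Divide one tenth of the cell count by that volume to obtain transducing units per mL.
8. Hold working tubes at 4 °C for no more than a fortnight. Freeze the remainder at −80 °C in 5% glycerol and recheck transduction on thawing.

He should choose the CHO dose with an ordinary dilution series. The batch he has already made needs no replacement on account of its filtration.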